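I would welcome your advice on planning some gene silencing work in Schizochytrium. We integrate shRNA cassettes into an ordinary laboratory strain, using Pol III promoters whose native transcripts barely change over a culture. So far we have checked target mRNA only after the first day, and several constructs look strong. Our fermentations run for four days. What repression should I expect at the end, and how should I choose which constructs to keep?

Expect less than you see now. A flat native transcript does not guarantee constant silencing, and knockdown in this host diminishes as the culture gets older. One plausible reason is that it has no RNA-dependent RNA polymerase (RdRP) to reinforce the signal.

Unless your strain has been given an RdRP, start by marking down your early figures. For moderate or strong constructs, take K(96) ≈ K(24) − 0.20, with knockdown K expressed as a fraction. The alternative, K(24)/1.2, avoids negative answers for weak ones. An early 90% becomes about 70–75%.

Call these estimates, and see whether your choices survive losses of 5–35 points. That range is a judgement, and the central discount is borrowed from the approximate gain an added RdRP provides. Trust the direction more than the amount.

Next, sample three independent transformants per construct alongside the parent at 24, 60 and 96 h. From normalised transcript levels, calculate K = 1 − R_shRNA/R_parent at each time, and keep the constructs that do best during production.

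If repression must last, try the same cassette with and without a fission yeast RdRP across the full fermentation.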